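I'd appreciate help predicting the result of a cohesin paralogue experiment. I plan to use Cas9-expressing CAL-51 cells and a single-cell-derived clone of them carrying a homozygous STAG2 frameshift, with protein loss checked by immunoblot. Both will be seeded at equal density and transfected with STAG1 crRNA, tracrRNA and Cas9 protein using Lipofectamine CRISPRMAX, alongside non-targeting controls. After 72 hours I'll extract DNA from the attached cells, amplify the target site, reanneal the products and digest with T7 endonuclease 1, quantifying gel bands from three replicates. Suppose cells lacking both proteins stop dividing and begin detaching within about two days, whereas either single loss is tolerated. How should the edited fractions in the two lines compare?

I start with which cells will still be attached at 72 hours. Parental cells that lose STAG1 keep dividing, so their edited alleles stay in the sample. In the STAG2-null clone, cells with both STAG1 alleles disabled stop dividing and begin to detach while their neighbours multiply, so edited alleles are depleted.

That comparison assumes equal initial editing, and I'm comparing a single clone with a population. Could the clone simply take up the reagents less well? The non-targeting control wouldn't tell me, because it produces no edits. Still, the lines share a background, guide and protocol, and supplying Cas9 protein reduces dependence on each line's own expression. To mimic a strong depletion, the clone would need to edit roughly half as well or worse. That is possible, but a modest difference in either direction is likelier. A guide against a neutral locus in both lines would measure it.

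I also wonder whether 72 hours is long enough. Cutting takes place largely in the first day, and existing STAG1 must then decay, so some doomed cells will still be attached. Cells retaining a wild-type or functional in-frame allele will also survive and contribute edits. These effects limit the gap, but even one missed doubling roughly halves the arrested cells' representation relative to dividing cells, and detachment adds to that.

I therefore expect a lower edited fraction in the STAG2 knockout than in parental CAL-51, with cleavage bands that are weaker but still present, and essentially no specific cleavage in the non-targeting controls. I would read that as selection against double-null cells, with comparable neutral-locus editing securing the interpretation. A later harvest should widen the gap, and I wouldn't convert the band ratio directly into a percentage of cells killed.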